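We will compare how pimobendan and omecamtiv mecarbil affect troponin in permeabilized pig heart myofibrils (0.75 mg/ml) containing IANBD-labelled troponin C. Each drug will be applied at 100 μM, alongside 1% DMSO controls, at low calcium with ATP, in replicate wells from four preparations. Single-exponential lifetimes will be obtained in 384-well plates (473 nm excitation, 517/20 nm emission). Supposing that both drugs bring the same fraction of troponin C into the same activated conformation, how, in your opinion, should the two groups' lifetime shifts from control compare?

Let's start with what we measure. IANBD reports its local environment, so each well contains a mixture of resting and activated troponin C decays. A single-exponential fit compresses these into one number, weighted towards the brighter state. That number needn't be linear in the activated fraction, but identical mixtures give identical fits. Pimobendan can act through troponin and omecamtiv through myosin, and the probe won't care how the state was reached.

Now, could we be collecting light from the drugs themselves? At 100 μM they greatly outnumber the probe, which is roughly micromolar or below, so even weak emission with a different lifetime could move the fit. Pimobendan is the natural suspect because it has a conjugated arylbenzimidazole core. But that chromophore absorbs in the ultraviolet, and we are exciting at 473 nm, far beyond its main absorption. Omecamtiv has no visible chromophore either. To rival a lifetime shift of several percent, we would need drug emission amounting to roughly a percent or more of the probe's signal, which is unlikely here. The same spectral separation makes energy transfer from the probe to either drug negligible. Drug added to unlabelled myofibrils would cheaply confirm the background, including any scatter from precipitate.

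We might also wonder whether pimobendan, bound to troponin C, could quench or shield the dye directly. That would require it to sit very close to the label on a substantial share of the molecules and alter the dye's surroundings beyond the conformational change itself. It is possible, but nothing we have been given points to it.

So we should expect the two drugs to shift the lifetime from the DMSO control in the same direction and by the same amount, within experimental scatter. That shift should point the same way as the one produced by calcium activation.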